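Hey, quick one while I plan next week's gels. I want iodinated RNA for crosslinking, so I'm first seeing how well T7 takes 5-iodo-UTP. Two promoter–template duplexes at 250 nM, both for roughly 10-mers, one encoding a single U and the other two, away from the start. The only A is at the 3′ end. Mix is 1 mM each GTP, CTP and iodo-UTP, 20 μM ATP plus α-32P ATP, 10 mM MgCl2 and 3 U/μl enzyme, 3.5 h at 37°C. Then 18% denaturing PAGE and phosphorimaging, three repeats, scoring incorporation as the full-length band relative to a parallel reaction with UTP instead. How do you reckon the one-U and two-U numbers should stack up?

If these gels looked perfect and still misled you, one explanation would be full-length RNA that contained no iodouridine. The label tells you that T7 reached the terminal A, but not what it inserted on the way, and the UTP lane cannot reveal misincorporation or contaminating UTP in the analogue reaction. To matter, though, either route would have to compete with 1 mM of a correctly pairing substrate. Iodine at C5 leaves the pairing face intact, and T7 tolerates substituents there well, so I expect little contribution. A lane with neither UTP nor analogue would show the capacity for misincorporation, and slightly slower migration of the iodinated products would support their identity.

The other possibility is that both reactions run out of ATP, letting a slower one catch up. Using all 20 μM takes 80 full-length transcripts per template, which is possible in 3.5 hours, although low ATP also favours release before the final residue is added. Depletion would push both ratios towards 100% and blur a small difference. It would matter if you quoted them as relative rates, but it is unlikely to be hiding a severe defect with this analogue, and your practical question is whether you get enough RNA. A 20 to 30 minute sample would check it.

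I expect both numbers to be high, with the two-U template equal to or modestly below the one-U template. Each full-length molecule carries one labelled A, each template has its own UTP reference, and the substitutions avoid the most sensitive starting positions, so the comparison is fair. As a rough guide, if one substitution gives 80 to 95% of control, two independent ones would give about the square of that, 65 to 90%. A tie within your scatter would be unsurprising, and I would run it as planned.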